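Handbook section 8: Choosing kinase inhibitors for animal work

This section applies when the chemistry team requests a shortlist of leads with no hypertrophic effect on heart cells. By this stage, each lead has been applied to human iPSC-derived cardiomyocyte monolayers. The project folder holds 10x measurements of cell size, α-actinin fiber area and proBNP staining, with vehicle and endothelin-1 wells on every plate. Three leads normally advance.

1. Measure NPPA and NPPB by qPCR after 24 hours for every lead, because normal images can conceal two- to fivefold induction.
2. Run 10 nM bryostatin-1 alongside endothelin-1, because a strong control cannot demonstrate sensitivity to moderate effects.
3. Shortlist a lead only when both controls respond and both genes' upper confidence limits, across differentiations, fall below a threshold set from vehicle variability. Anything less leaves activity possible.
4. Check whether our imaging detects bryostatin-1, since the evidence for this blind spot comes from one cell line.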